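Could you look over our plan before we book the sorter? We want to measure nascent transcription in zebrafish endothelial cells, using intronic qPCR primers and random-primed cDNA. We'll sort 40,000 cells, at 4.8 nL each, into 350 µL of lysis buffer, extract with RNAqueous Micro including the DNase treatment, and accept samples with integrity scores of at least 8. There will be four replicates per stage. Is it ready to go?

People usually worry about the sort diluting the lysis buffer, but your 192 µL is comfortably below the buffer's own volume. I would hold off for another reason, which is that you have a quality check for the material you want and none for the material you intend to remove. If the two look alike to the detector, a sample can pass inspection while much of its signal comes from the wrong one.

Your intronic primers read chromosomes as readily as unspliced RNA, and unspliced RNA is scarce. Any remaining DNA will exaggerate transcription, so a gene that has shut down could seem to be running. An integrity score won't warn you.

I'd use RNeasy Plus Micro. With low inputs of whole embryos, its gDNA Eliminator column takes out nearly all the DNA without any enzyme. RNAqueous Micro leaves more despite its DNase, and a second digestion doesn't finish the job. We don't know why, and the evidence is narrow, so confirm it with sorted cells.

Make about five 40,000-cell preparations with the removal step and five without. Split each eluate and give half a heat-labile double-strand-specific DNase, such as Heat&Run. Then run 2 ng of each without reverse transcription, using an ordinary gene assay that amplifies genomic DNA, a multicopy repeat assay and no-template controls. You need the repeat because the ordinary gene can stay blank while DNA is still present. If the column alone leaves just a weak repeat signal, the extra digest is optional. If the gene comes up as well, make that digest routine and retest.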